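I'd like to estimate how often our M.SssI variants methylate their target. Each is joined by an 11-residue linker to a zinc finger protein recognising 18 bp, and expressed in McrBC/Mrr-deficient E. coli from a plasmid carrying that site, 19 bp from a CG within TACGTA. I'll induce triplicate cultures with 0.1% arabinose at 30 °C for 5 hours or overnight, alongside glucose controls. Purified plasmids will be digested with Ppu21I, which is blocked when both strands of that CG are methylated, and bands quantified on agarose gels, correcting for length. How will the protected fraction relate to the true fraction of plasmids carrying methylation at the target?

If I imagine getting a wrong number despite clean glucose controls and complete digests, I end up at strand choice. Those controls show that unmethylated DNA is cut, but say nothing about plasmids methylated on just one strand.

M.SssI methylates one cytosine per turnover, and must rebind rotated by about 180 degrees to reach the other. A free enzyme does that easily. Here, though, it is anchored 19 bp away, roughly 6.5 nm, by a linker spanning at most about 4 nm, so I'd expect one orientation to be favoured. Fusion molecules acting from solution could finish the site, but weakened variants would do that poorly. Replication also turns fully methylated plasmids into hemimethylated ones. Overnight induction helps as growth slows, but doesn't remove the geometric bias.

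Hemimethylated sites could therefore be a large share, and I only know that Ppu21I is blocked by methylation on both strands. If it cuts or slowly digests them, successful targeting will score as failure.

I'd treat the protected fraction as a lower bound, probably reflecting mainly double-strand methylation and possibly falling far below the true fraction, by different amounts for different variants. The shortfall needs a test: I'd digest synthetic duplexes methylated on neither, either or both strands, and bisulfite-sequence each plasmid strand separately before quoting frequencies.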